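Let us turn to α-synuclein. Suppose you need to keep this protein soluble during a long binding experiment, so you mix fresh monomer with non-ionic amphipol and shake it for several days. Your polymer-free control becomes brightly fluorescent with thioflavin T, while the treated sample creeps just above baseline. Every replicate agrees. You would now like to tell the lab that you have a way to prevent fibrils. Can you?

Notice that the polymer met the protein as a monomer. With Aβ42, that order can give abundant fibrils with hardly any fluorescence, possibly because polymer coats them and excludes the dye. Yet Aβ42 oligomers made in detergent first, then trapped in the same polymer, stay free of fibrils. Both samples look dim. The evidence is limited to that peptide, so check your own. Once the control has fibrils, examine both samples by negative-stain electron microscopy and compare several fields. Until then, tell the lab only that fluorescence was reduced.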